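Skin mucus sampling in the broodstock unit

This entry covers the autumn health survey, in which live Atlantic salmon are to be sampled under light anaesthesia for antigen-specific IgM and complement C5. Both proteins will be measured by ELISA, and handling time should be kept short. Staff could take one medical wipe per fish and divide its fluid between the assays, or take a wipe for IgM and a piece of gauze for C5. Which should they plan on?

Choose the material separately for each protein, starting with wipes for IgM and gauze for C5. Wipes lower the C5 signal with no detectable loss of specific IgM, so one wipe per fish can leave C5 falsely low. Gauze does the reverse, and cotton lowers both. Confirm the pairing with our own stock as follows.

1. Cut Kimberly-Clark medical wipes and Norgesplaster gauze to 2.5 × 7 cm. Record the brands, because a substitute may behave differently.
2. Obtain several scraped mucus samples, ranging from weak to strong, and dispense three 300 µL aliquots of each. Splitting samples keeps differences between fish out of the comparison.
3. Put the aliquots into 0.45 µm centrifugal filter tubes, one holding wipe, one holding gauze and one holding no absorbent. The last is essential, because comparing materials only with each other would hide any loss they share.
4. Centrifuge all three at 13,000 × g for 10 minutes at 4°C, so that only the absorbent differs.
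5. Measure each protein against a standard or reference dilution curve. Keep matched aliquots on one plate so that plate variation cannot pass for loss.
6. Work out 100 × concentration with absorbent / control concentration. Accept a material for a protein when this percentage is high and consistent. Expect no clear drop with the suggested pairing, though recovery may be incomplete.
7. Before relying on gauze for C5, compare it with wipes at matching sites on opposite sides of the same fish. Absorbing mucus from live salmon with wipes gives lower C5 than scraping or wiping it off, and changing the material may not close that gap.
8. Assign each material a fixed body site, since specific IgM reads higher at the tail than the trunk.

Unless one material passes for both proteins, take two collections per fish and keep the filtrates in separate tubes.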